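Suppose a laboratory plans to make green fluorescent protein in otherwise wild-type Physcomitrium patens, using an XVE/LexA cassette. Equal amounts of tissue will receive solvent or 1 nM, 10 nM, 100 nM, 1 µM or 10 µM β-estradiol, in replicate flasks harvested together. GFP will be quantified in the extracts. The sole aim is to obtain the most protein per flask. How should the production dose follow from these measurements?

Induced expression increases with estradiol until it approaches a ceiling, which in some moss lines takes about 1 µM. Let P(c) be GFP per gram of tissue at concentration c, and let M(c) be the grams harvested. Yield per flask is then Y(c) = P(c) × M(c), which also accounts for any cost to growth.

Now consider what spacing the question demands. If two developmental processes return at doses a and b in a rescued knockout, ordering them requires a tested dose between a and b. Both can lie below 1 nM and only twofold apart, so that task calls for fine steps at very low concentrations.

Here the only quantity sought is the largest Y. Intermediate states on the way up do not enter that calculation, and skipping them costs nothing. Widely spaced doses extending through 1 µM can locate the high-yield region, with 10 µM showing whether anything more is gained.

The laboratory should keep its broad series, average Y across replicates and produce at the lowest dose that matches the best yield.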